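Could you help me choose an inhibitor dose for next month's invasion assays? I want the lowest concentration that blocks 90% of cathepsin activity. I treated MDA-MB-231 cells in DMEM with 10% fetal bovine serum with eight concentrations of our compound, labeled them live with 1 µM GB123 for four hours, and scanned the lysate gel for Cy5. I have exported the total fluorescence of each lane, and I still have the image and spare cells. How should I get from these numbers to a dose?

Each lane total arises from two kinds of labeling. GB123 reacts with active cathepsins through its warhead, but it also labels serum albumin without it, and that signal survives SDS-PAGE. Your compound should leave the albumin signal standing, so totals will understate inhibition and could push you toward an excessive dose.

1. Run a control gel with GB123 and its inactive amide analog GB125, each after one hour with 50 µM JPM-OEt or 0.1% DMSO. Expect a strong band near 66 kDa in all four lanes. The quenched probe GB119 would show it only weakly, but may miss cathepsin B.
2. Accept only bands that JPM-OEt suppresses and GB125 fails to label. Cathepsins B and L should lie at roughly 24–35 kDa.
3. Measure those bands individually on your original image, subtracting local background and correcting for loading. No standard albumin ratio exists that could rescue the totals.
4. For each band, calculate percent inhibition as 100 × (1 − treated/vehicle).
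5. Fit each curve, and choose the lowest concentration at which all your target bands reach 90%.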